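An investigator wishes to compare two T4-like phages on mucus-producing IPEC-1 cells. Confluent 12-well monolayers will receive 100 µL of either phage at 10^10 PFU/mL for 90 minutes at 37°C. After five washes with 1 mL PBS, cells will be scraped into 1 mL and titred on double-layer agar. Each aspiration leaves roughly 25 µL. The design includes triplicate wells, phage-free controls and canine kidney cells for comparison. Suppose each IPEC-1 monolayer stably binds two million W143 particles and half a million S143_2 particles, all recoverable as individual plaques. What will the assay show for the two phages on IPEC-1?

The number to check first is how much unbound phage survives washing, because each well receives 10^9 PFU and your bound populations are only 0.2% and 0.05% of that. Leftover inoculum would be scraped up with the cells and add to both counts, pulling their ratio towards one. It would take about 50,000 free particles to inflate the weaker binder by 10%, and several hundred thousand to blur the comparison seriously.

The first aspiration leaves 25 µL of the 100 µL inoculum, or at most 2.5 × 10^8 PFU. Each wash dilutes that residue into 1,025 µL and leaves 25 µL again, a 41-fold reduction. Five washes give about 1.2 × 10^8-fold, leaving roughly two free particles per well. Mixing over mucus won't be perfect, but even if each wash achieved only a tenfold reduction, about 2,500 would remain, which is 0.5% of the smaller signal. Carryover is therefore far too small to matter.

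Five washes could also strip loosely attached mucus, and scraped clumps could make several phages score as one plaque. Either would need to remove a substantial and unequal share of the two phages to distort their ratio. Your premise of stable binding and recovery as individual plaques excludes both.

You should recover about 2 × 10^6 PFU per well for W143 and 5 × 10^5 for S143_2, essentially the same figures per mL of scraped suspension. Plating 100 µL of a thousandfold dilution should give about 200 and 50 plaques respectively, with none from the phage-free controls. The assay will show the true fourfold greater adhesion of W143 to IPEC-1, and the washing scheme can stay as it is.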